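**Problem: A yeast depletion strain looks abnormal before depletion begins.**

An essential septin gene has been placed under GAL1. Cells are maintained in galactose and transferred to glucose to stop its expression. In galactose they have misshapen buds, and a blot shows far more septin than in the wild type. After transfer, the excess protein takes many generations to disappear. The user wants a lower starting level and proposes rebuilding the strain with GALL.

The usual fix is a weaker promoter, whose flaw is that lower output need not mean a tighter off state. In raffinose, GALL leaks more than GAL1, probably because Gal80 represses it incompletely. This strain, however, is shut off with glucose, where Mig1 supplies additional repression, and its problem is excess protein while induced. Go ahead with GALL. Integrate one copy, confirm that it supports normal growth and bud shape in galactose, and follow the loss of septin by blot after the transfer to glucose.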